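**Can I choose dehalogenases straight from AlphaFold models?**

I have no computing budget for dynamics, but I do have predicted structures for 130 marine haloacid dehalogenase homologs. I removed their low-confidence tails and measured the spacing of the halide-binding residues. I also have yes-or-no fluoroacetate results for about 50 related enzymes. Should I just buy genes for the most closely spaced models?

**Best answer:** No. Close spacing doesn't reliably mark defluorinators in dynamics, and a static model measures the same feature. Picking one branch of a tree won't rescue you either. Put those tails back, because the C-terminus helps set specificity.

Align all the untrimmed sequences, one-hot encode the positions that differ, and train a random forest using your 50 labels. Check it by leaving out whole clusters. If it holds up, buy assorted high-probability genes and a few doubtful ones. Evidence for this ranking is still modest, so let your own fluoride assays judge it.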